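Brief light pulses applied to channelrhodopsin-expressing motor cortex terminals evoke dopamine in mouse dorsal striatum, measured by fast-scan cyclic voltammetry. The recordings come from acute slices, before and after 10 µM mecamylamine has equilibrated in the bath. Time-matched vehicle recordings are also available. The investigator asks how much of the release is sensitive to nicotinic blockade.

Each final peak equals its baseline multiplied by the fraction surviving rundown and the fraction surviving the drug. That last factor is informative only if block at the terminals is adequate. In living mice, systemic dosing can spare optogenetically evoked release, making local infusion necessary. These slices, however, are already bathed directly in an effective concentration, so the ordinary comparison holds.

Compute R = final peak / baseline peak for every slice. Vehicle slices estimate rundown alone, so the percentage blocked is 100 × (1 − mean drug R / mean vehicle R).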